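A strong ester band in modified cellulose is easily misread as heavy grafting. When a methacrylate is polymerised with a crosslinker in cellulose solution, separate polymer particles form, and precipitation buries them in the product. The spectrum counts them too, unless they are removed while the cellulose is still dissolved.

Similarly, a polymer's carbon may disappear from the water in a sludge test without being metabolised, probably because fragments cling to sludge or glass. Oxygen consumption gives a sounder measure of biodegradation. In both cases, a quantity with several contributors has been attributed to just one.

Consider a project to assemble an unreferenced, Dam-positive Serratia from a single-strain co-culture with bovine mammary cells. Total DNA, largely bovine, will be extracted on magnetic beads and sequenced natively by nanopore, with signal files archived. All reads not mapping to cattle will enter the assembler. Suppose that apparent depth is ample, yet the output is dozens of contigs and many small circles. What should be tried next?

The input is again a catch-all, so its size can greatly exceed the amount of target in it. Like the missing carbon, the depth has been inferred by difference. Like the buried particles, bovine repeats may have travelled with the product. Human repeats can tangle an E. coli assembly and masquerade as plasmids, making this a reasonable suspicion here. More sequencing would only supply more of the same mixture.

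Non-host reads are not necessarily bacterial, so select them a second time by Dam 6-methyladenine. This mark can be called reliably without a bacterial reference, whereas Dcm cytosine calls are vulnerable to basecalling errors. Basecall the archived signal again with a suitable model. Start with reads having at least three confidently called Dam sites, half or more methylated, then recalculate depth and reassemble. Assemble an equally large random sample of non-host reads as a control. If host carryover was responsible, only the selected set should give a simple bacterial genome.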